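When you validate a knockout by RT-PCR, a true knockout can still give a band, even with one primer in the deleted exon and clean no-RT controls. This happens for mouse Rap1a in multiple tissues. Reading that band as surviving parental transcript could make you discard a good knockout line.

The Rap1a band comes from two transcribed retrocopies, which are spliced mRNAs reinserted elsewhere in the genome as DNA. They survive the knockout and retain the primer sites and exon junctions, so spanning a junction does not exclude them. DNase treatment and no-RT controls address their DNA, but not their RNA. In wild-type tissue, parent and copies amplify together as one band.

For mouse Rap1a, expect these copies and design your assay around them. Digest the product with an enzyme that cuts only the parent, and run it beside undigested product. For the 1186 bp amplicon covering the coding sequence and much of the 3' untranslated region, NlaIV cuts the parent into 213 and 973 bp fragments and leaves both copies together in the uncut band. When one primer lies in the deleted exon, parental fragments should be present in wild-type samples and absent from knockouts. Include pure parental product to confirm complete digestion, and remember that parent-copy heteroduplexes can resist cutting. Excluding exon-skipped parental transcripts requires primers outside the deletion.

How often other genes are affected is not established, but searching is cheap, so do it when designing primers. Search genome assemblies with the spliced mRNA sequence for matches lacking the parent's introns, and note the positions that distinguish them from the parent. A copy can be missing from the reference assembly or from expression databases and still be transcribed.

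Ordinary RT-PCR remains right when your primers cannot amplify any transcribed copy. A blank knockout lane with working positive controls needs no retrocopy search, because copies only add signal. Genomic genotyping with primers in unique intron or cassette sequence is also unaffected.

If any knockout gives a band and its no-RT control is blank, one way to identify it is to sequence it alongside the wild-type product, cloning first if the trace is mixed. Parental sequence at the distinguishing positions points to contamination, misgenotyping or incomplete deletion. Variants matching a locus lacking the parent's introns identify a retrocopy. Before concluding that a knockout has failed, assign its band to a source by sequence or diagnostic digestion.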